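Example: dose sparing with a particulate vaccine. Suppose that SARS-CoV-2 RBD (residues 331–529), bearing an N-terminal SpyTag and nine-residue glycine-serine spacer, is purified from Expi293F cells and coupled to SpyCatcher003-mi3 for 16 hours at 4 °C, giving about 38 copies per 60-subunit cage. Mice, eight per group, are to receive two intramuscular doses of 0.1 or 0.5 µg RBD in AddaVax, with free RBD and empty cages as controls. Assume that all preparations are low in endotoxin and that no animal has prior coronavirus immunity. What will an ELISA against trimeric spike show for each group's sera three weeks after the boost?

The RBD is tethered by its N terminus at about 38 copies per cage, which raises the question of whether it stays folded and accessible. To spoil a spike ELISA, most of its native surface would have to be lost. That is unlikely, because RBD folds independently, is held by disulfides and has passed through mammalian secretory quality control. Both termini lie at its base, away from the receptor-binding face, and the flexible spacer and roughly one-third vacant sites leave room for antibodies. Coupling in the cold is also gentle.

Both particle groups should therefore show strong spike-binding IgG, with endpoint titres of very roughly 10,000 or more. Repeated antigen cross-links B-cell receptors efficiently, and the scaffold supplies extra T-cell help. After boosting, the 0.1 µg group will probably approach the 0.5 µg group. Free RBD is a poor immunogen at these doses, even in AddaVax, and should give weak or undetectable titres, perhaps with a few responders at 0.5 µg. Empty-cage sera will contain antibodies to the scaffold but read at background on spike.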